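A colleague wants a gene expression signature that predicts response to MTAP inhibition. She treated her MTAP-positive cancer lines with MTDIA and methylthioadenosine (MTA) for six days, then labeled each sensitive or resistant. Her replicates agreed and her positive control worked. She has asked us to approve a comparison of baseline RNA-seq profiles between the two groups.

Most analysts would go straight to differential expression, but these labels may reflect response speed. Lines unaffected at six days can reach nanomolar IC50s by twelve, possibly after temporarily compensating with extra MTAP. Her positive control cannot rule that out.

She should first retest the "resistant" group for at least 12 days with 0, 10 and 20 µM MTA, redosing in fresh medium every 48 hours and replating every four days. Only lines that keep matching their MTA-only controls belong there. This timing is thinly supported, so she should continue wherever IC50s are still falling.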